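A hasty reader sees a test sequence splice just like a published neutral insert and calls it inactive. But the neutral insert can harbour a motif that suppresses a splice site, in which case both sequences are suppressors.

Likewise, mice whose neurons are stimulated with light may explore a new maze arm no less than controls do. Yet light during the delay and test can reduce those controls to chance, possibly by distraction. Each comparison conceals an effect because its reference is already affected.

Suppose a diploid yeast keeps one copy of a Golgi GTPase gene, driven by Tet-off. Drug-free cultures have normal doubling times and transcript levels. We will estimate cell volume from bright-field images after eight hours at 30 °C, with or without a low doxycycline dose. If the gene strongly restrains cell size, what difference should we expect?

This reference is also an altered one, and the parts match as follows.

- The untreated strain corresponds to the neutral insert and the control mice.
- Its rebuilt locus corresponds to the motif and the light.
- Any existing enlargement corresponds to the suppression and the lost preference.

The difference could thus be deceptively small, although only measurement can establish that for this strain.

Without repressor, a promoter-replacement strain can already be a partial mutant, even twice normal size, while its growth and transcript look ordinary. Measure volume in the wild-type parent, conditional strain and native-promoter add-back, with and without doxycycline. Attribute any rescued enlargement to the gene, and calculate the total effect as repressed volume divided by wild-type volume.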